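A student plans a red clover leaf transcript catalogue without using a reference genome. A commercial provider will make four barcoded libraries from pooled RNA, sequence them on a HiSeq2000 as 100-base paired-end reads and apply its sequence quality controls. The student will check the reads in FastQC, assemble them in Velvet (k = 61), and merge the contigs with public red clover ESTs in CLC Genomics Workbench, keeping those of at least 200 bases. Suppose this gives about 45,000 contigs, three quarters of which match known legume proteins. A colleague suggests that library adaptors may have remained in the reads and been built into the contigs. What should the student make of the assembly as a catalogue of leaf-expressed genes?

Adaptor appears in a read mainly when the insert is shorter than the read. Standard libraries have inserts comfortably longer than 100 bases, so only a small minority of reads should be affected. To compromise the catalogue, adaptor would have to be common, yet escape both the provider's controls and FastQC, which reports adaptor content and overrepresented sequences. That is unlikely. Rare remnants tend to form low-coverage dead ends that Velvet removes, and a few surviving bases at a contig end would not change which gene it matches. Nor could adaptor sequence generate legume protein matches for about 34,000 contigs.

The colleague's suggestion therefore gives no reason to distrust the assembly. As usual without a reference, several contigs may represent one gene, and evidence of leaf expression comes from the student's reads rather than from ESTs alone. The student should use the assembly as a sound working catalogue of red clover leaf transcripts, comprising about 45,000 contigs, three quarters of them with putative identities from legume proteins.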